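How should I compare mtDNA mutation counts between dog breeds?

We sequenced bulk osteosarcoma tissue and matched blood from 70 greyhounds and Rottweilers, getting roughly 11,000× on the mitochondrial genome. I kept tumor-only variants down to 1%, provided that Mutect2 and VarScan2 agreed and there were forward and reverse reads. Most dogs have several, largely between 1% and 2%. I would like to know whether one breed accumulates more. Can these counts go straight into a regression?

Calls near 1% arise both from real mutations in a few mtDNA copies and from errors that a workflow makes repeatedly. Having 110 supporting reads cannot tell you which you have. Your callers share the same reads, errors can occur in both directions, and an error at 1.2% in tumor and 0.8% in blood looks somatic. Your pile-up could mean severalfold overcounting, so settle the cutoff before fitting anything.

1. Make a reference set of calls found by both callers, above 5% in tumor and below 1% in blood, with at least two supporting reads per strand. Mask error-prone sites. The usual 513–525 and 3105–3109 are human coordinates, so identify the troublesome stretches in the dog reference instead.

2. Plot that set by substitution, strand and trinucleotide context. Human tumors show mainly C>T on the heavy strand and T>C on the light strand, with the bias reversed in the control region. Plot that region separately, and use your dogs' own pattern as the standard.

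3. Draw the same plots for 1–2%, 2–3% and 3–5%. This is the deciding step. Look for weaker strand bias and more transversions, above all T>G, which a check for oxidative C>A damage would miss.

4. If T>G forms a fraction p of a bin and r of the reference set, at least about (p − r)/(1 − r) of that bin is artifact. This assumes that real mutations have one spectrum at all heteroplasmies.

5. Stay at 5% unless each bin you would add matches the reference set. Compare the resulting burden and recurrent sites with independent canine data, if available.

Then run the regression, leaving abnormal lower calls unresolved and extrapolating nothing from them. You will lose some real mutations, and if those matter, validate a subset with independent, error-corrected libraries. Support for 5% is limited and comes from human tumors, so your plots may reveal a different artifact or justify 1%.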